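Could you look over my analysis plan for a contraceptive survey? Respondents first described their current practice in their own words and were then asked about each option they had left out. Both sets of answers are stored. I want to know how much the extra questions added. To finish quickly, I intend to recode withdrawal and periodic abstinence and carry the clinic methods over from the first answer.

That quick result would set the modern gain to zero by construction, when it may well be the larger gain. Women leave out condoms, emergency contraception and even implants and injectables. Reports of those last two can double in some settings once they are named.

Recode every method for every respondent, including those who first denied use or had already named something. Fix your modern and traditional categories, then find the weighted proportions using modern methods only (M), traditional methods only (T) and both (C) at each stage.

Report ΔM + ΔC as the modern increase. Give the traditional increase twice, as ΔT under most-effective-method coding and as ΔT + ΔC under any-use coding. Modern methods will probably lead on the first comparison, while the second could go either way. Confirm that nonuse drops by ΔM + ΔT + ΔC.

Other investigators have had mixed results, so test the pattern in your own data, method by method and site by site. Treat added answers as unvalidated, and see whether large jumps cluster under particular interviewers.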